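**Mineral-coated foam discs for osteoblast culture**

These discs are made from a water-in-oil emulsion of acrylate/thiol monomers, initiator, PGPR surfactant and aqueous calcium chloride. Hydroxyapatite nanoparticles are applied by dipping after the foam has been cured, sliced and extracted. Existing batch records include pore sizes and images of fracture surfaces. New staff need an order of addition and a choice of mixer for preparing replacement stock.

Use the ordinary premixed procedure. Surfactant timing becomes delicate when particles and a small surfactant dose stabilize an emulsion together. In that case, early addition can prevent a stable emulsion and final addition can leave pores shut, so diluted surfactant goes in before the last water portion, with shaking. Here the particles only ever meet solid foam, so that conflict cannot arise.

1. Dissolve all the PGPR and the initiator in the monomers. As the sole stabilizer, PGPR must be present when the first droplets form.
2. Add the aqueous phase in portions, running the centrifugal mixer after each. This mixer suits surfactant emulsions, and gradual addition helps the water incorporate.
3. Cure, slice and extract the foam to remove surfactant and residual monomer.
4. Dip the discs, rinse them and stain a spare with alizarin red alongside an undipped control to confirm mineral deposition.
5. Inspect a fractured disc for windows, since stability alone does not establish openness.

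If particles are ever moved into the emulsion, test the addition order yourself, because experience with it varies among laboratories.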